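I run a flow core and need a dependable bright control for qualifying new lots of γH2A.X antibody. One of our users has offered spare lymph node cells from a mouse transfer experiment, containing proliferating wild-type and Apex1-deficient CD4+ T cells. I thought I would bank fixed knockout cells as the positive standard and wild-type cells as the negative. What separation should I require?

Use wild-type T cells activated for two days as your positive, and naive cells as your negative. Expect a severalfold separation. Healthy proliferation produces strong γH2A.X through replication and repair signaling, so your proposed negative will be bright. Apex1-deficient cells will probably be dimmer, despite having more abasic sites and apoptosis, plausibly because they cut fewer sites and cycle less. Showing their lesions takes a separate aldehyde-reactive probe assay. Findings differ among laboratories, so stain all four populations with a trusted lot before banking anything.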